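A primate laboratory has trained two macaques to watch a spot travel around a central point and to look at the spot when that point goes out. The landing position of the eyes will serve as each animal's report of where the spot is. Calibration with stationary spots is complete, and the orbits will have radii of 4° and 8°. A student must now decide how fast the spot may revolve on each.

**The usual ceiling is the attentional tracking limit, which is too generous. Why?**

Saccades land substantially inside the orbit at much slower speeds, making endpoints misleading position reports.

**What should replace it?**

Choose an acceptable gain, meaning amplitude divided by radius. In humans, 0.85 permits about 20°/s along the path. Dividing by 2πR gives 0.8 rev/s at 4° and 0.4 at 8°.

**Will those values suit macaques?**

They may not, and linear-speed scaling is tentative even in people. Measure each animal's gain around both ceilings, retaining short saccades, and adjust.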